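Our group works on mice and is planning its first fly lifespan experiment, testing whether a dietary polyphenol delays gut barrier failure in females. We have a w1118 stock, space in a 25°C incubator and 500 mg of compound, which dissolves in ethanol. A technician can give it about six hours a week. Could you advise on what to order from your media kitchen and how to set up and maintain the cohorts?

I'd run a vehicle control and two doses, each with ten vials of 20 mated females, and score barrier failure with the Smurf assay, in which ingested blue dye leaks throughout the body. That should fit six hours a week.

Ask the kitchen for about 20 bottles of standard food for breeding, then 100 empty plugged vials and 350 mL of sugar-yeast-agar food with preservatives weekly for twelve weeks, collected molten for dosing. You'll also need about 75 g of FD&C Blue No. 1 and access to CO2 and a dissecting microscope.

1. Expand the stock for two generations, allowing about four weeks. Limit laying to a day or two per bottle to avoid crowding.
2. Without prior dosing data, try 0.03 and 0.3 mg/mL. At 3 mL per vial and three changes weekly, that uses about 360 mg.
3. Stir the compound into food cooled below 60°C, with 0.5% ethanol in every group, checking first that it dissolves at 60 mg/mL. Make food weekly and refrigerate it in the dark.
4. Collect adults emerging within 24 hours, let them mate for two days, then randomise females into coded vials under brief CO2.
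5. Keep them at about 60% humidity on a 12:12 light cycle. Tip them onto room-temperature food every Monday, Wednesday and Friday without anaesthesia, recording deaths and censoring escapes. Lay vials sideways as flies age so fewer get stuck.
6. From day 20, include 2.5% w/v dye in all food. Record and remove Smurfs at each transfer, keeping them on their assigned diet until death. Record blue corpses separately, since dye can spread after death.
7. Compare survival and age at barrier failure, accounting for vial.

Polyphenols can deter feeding, which could mimic protection through dietary restriction, so compare dye intake in spare flies during week one. If you see a benefit, buy more compound and repeat in a second background, such as Dahomey.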